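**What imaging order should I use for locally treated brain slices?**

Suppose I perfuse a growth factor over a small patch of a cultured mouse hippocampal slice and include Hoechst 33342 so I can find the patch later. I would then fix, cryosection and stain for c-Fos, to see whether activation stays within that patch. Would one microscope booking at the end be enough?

Your Hoechst goes in while the tissue is alive, and it has to stay local. In tumor slices labeled that way, it reaches every nucleus when the fixed cryosections are rehydrated. That isn't established for brain, but plan for the possibility. Capture the patch and section outline dry and unmounted, then stain for c-Fos and superimpose the images by anatomy, without consulting c-Fos. Such matching is feasible, though I can't give you an error for it. Book two sessions, and locate the patch from the first.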